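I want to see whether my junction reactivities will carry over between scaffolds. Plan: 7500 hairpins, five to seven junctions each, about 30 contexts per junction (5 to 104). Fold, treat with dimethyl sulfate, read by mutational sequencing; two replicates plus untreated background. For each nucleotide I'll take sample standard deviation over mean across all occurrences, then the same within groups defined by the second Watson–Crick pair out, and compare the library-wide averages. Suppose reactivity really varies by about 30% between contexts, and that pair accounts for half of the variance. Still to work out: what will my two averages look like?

Standard deviation over mean works best for positive measurements well above background, with enough observations per group. Your data need to meet both conditions.

The sample standard deviation runs low in small groups, so splitting will give some reduction even if the neighbouring pair does nothing. Four pair identities divide 30 contexts into groups of seven or eight, where the bias is roughly 4%, against 1% before splitting. An irrelevant grouping would therefore take 0.30 to about 0.285. Halving the variance takes it to 0.21, a much larger fall. To mimic that, the bias would need to approach 30%, yet even groups of two lose only about 20%. Your rarest junctions will be more affected, as would sixteen groups defined by both flanks together. Omit singletons rather than scoring them as zero, and shuffle pair labels within each junction to measure the baseline.

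The other requirement is a mean safely above zero. Under standard conditions, dimethyl sulfate reports mainly on accessible A and C, so G, U and strongly protected positions can give unstable ratios after background subtraction. Restrict both averages to the same adequately reactive A and C positions. Counting noise should then be modest with good coverage: a 2% mutation rate over 5,000 reads gives roughly 10% error, which would raise the true values of 0.30 and 0.21 to about 0.32 and 0.23. Your replicates will show the actual contribution.

Expect roughly 0.30 across all occurrences and 0.20 to 0.21 within groups, each a little higher with measurement noise, and shuffled groups only slightly below the overall figure. The drop is about a third because standard deviation scales with the square root of variance. It will mostly reflect the real effect of that pair, so reactivities will carry over better between scaffolds that preserve it, with about 20% variation remaining.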